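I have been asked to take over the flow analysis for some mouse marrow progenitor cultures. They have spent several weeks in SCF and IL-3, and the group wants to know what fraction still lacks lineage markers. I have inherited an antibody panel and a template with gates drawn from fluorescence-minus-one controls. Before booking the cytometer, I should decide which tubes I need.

Cultures this old will be rich in mast cells, which take up antibodies nonspecifically and stain dimly. A fluorescence-minus-one tube cannot reveal binding by antibodies it lacks, so the inherited gate would score many as lineage-positive. I need a tube with the whole panel, substituting controls matched for isotype, fluorochrome and concentration for the lineage antibodies. My boundary goes above its dim population. I will also add heparin alongside Fc block in all these tubes to suppress the binding, then check that real positives in fresh marrow still clear the gate.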